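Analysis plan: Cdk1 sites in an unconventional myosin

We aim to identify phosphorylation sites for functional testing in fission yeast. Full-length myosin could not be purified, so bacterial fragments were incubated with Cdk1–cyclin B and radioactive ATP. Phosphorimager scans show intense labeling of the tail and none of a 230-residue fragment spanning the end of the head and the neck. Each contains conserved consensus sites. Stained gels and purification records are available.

A quick report of "tail only" would count an unresolved region as negative. The head–neck fragment may fold incorrectly in bacteria and mask sites that a smaller construct would present. Evidence for such masking is limited, so we will test it before excluding anything.

**Constructs.** Each head–neck cluster will receive a nested construct of approximately 120 residues, even where this means cutting into the head. Boundaries will favor loops and preserve residues flanking the sites. We will record solubility.

**Measurement.** Parent and nested constructs will be assayed together with kinase-dead, tag-only and no-substrate controls. We will divide background-subtracted counts by moles of substrate.

**Decisions.** One reproducible, kinase-dependent positive construct will qualify its region. Negatives will be shortened or repositioned, and provisionally excluded only once short, soluble versions fail. Conserved sites from all qualifying regions will enter mutagenesis without ranking by intensity.

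**Validation.** Because shortening may reveal normally inaccessible residues, we will confirm assignments by alanine substitution, seek the phosphopeptides in yeast extracts, and test alanine and glutamate alleles in the deletion strain.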